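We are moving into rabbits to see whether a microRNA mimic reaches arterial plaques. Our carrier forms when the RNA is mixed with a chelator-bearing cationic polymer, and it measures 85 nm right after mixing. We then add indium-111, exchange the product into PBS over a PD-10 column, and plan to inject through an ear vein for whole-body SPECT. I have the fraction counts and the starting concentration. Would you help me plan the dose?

Your size reading predates the column. Desalting charge-bound complexes into PBS can produce micron-sized clumps, which may be trapped in the lungs and distort your images. Put the pooled peak through a sterile 0.22 µm PVDF filter, allowing for roughly 20% loss, and assay what comes through. Divide each rabbit's required amount by this measured concentration to get its volume. The approach is borrowed from siRNA particles, so first verify with nonradioactive indium that yours pass the membrane, keep their RNA and give one peak with polydispersity below about 0.3.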